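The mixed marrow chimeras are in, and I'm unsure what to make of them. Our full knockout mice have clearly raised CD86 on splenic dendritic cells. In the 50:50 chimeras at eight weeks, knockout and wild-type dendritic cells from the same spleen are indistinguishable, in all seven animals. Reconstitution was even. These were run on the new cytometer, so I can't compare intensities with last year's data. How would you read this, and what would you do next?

The likeliest reading is that raised CD86 is not cell-intrinsic, since the two genotypes match when they share an environment. What you can't yet tell is whether both are high or both are normal.

If both are high, knockout blood cells are probably activating their wild-type neighbors, for example through a cytokine. If both are normal, either wild-type cells supply something missing, such as functional Tregs or IL-10, or halving the knockout cells dilutes the stimulus. Alternatively, the phenotype needs knockout stroma, assuming your hosts were wild type, or takes over eight weeks to develop.

First I'd run a few intact wild-type and knockout spleens on the new cytometer, alongside any remaining chimeras, with the same digestion and antibody mix. That confirms you can still detect the original difference and roughly places the chimeras. If all seven are used, matching the saved settings and checking the bead QC gives a provisional comparison. Gate cDC1 and cDC2 separately, because a subset shift can mimic activation, and process quickly, because CD86 rises with handling.

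Irradiation can itself shift the baseline, so the decisive experiment is knockout plus wild-type marrow beside wild-type plus wild-type and knockout-only marrow, all in wild-type hosts. Use five or six per group with the same congenic markers, and read them together at 8 to 12 weeks. Compare the wild-type competitor cells between the two mixes. If they're higher with knockout partners, you have bystander activation. If the mixes match and only knockout-only chimeras are high, it's rescue or dilution, which 90:10 and 10:90 mixes can help separate. If even those are normal, put wild-type marrow into knockout hosts, and check cohoused littermates for a microbiota effect.

Freeze serum from everything for cytokine measurements. Adding Sca-1 on T and B cells also gives you a cheap hint of interferon exposure.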